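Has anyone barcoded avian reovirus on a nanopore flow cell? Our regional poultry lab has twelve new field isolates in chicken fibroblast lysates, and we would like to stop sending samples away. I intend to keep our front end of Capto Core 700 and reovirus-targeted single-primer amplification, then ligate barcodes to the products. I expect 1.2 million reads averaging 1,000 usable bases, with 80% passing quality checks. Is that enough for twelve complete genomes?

Probably not, unless you also remove chicken rRNA. A nanopore reads whatever you amplified, and that front end generally leaves field isolates at a few percent viral. Big host RNAs appear to slip past the resin, and the primer is too unselective to compensate. Testing with a culture-adapted strain could falsely reassure you.

Take the extracted RNA, before any reverse transcription, and add DNA probes complementary to chicken 18S, 28S and mitochondrial RNAs. Follow hybridization with RNase H, DNase I and a bead purification. Then continue normally. The viral portion usually rises to more than half.

Using 200× as a starting target, reads per barcode equal 200 × 23,500 / (1,000 × 0.8 × viral fraction). You have 100,000 per barcode. An undepleted sample at 2% needs almost 300,000, whereas a depleted one at a conservative 10% needs about 59,000.

These percentages and the depth target come from limited short-read experience. Run two of your isolates briefly, count chicken and viral bases, and check that all ten segments are covered before committing the rest.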